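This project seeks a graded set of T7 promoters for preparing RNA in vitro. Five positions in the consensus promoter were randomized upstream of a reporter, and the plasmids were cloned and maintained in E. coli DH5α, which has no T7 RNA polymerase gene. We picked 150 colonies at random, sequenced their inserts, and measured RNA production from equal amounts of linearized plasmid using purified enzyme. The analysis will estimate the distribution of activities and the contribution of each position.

The clones will be analyzed as a random sample of the assembled pool. That assumption can fail when nearly optimal promoters are active in the cloning host. Most variants may then disappear before picking, whether or not translation is weakened, leaving an understated maximum and an excess of activity-reducing motifs. Such libraries need yield and composition checks against weak and promoterless controls. Here, the polymerase that reads these promoters is first supplied after plasmid purification. Their strength could not have influenced colony formation, so no additional libraries are planned.

We will proceed in three steps.

1. We will subtract background, normalize each rate to the consensus promoter on the same plate, and report the median, quartiles and observed range.
2. We will regress log activity on base identity at the five positions, treating readings below detection as censored. Cross-validation will keep identical sequences in the same fold.
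3. We will choose variants at roughly even intervals of log activity and confirm them with fresh template preparations.

The highest value will be described as the best among those sampled.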